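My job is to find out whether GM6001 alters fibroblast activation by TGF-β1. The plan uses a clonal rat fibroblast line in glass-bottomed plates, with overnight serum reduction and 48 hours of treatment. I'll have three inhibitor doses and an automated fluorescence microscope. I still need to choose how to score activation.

My instinct is Acta2, which means trusting one marker. That is risky whenever something else in the sample can supply the signal. CD63 can overstate neutrophil granule release, probably because it rides on other vesicles as well. In resected zebrafish hearts, this very inhibitor adds Acta2-positive cells lacking a fibroblast reporter, while fibroblasts activate without detectably inducing the gene.

But mistaken identity needs a second population, and my wells contain one fibroblast clone. Inducing Acta2 is also the textbook response of mammalian fibroblasts to TGF-β1.

I'll stain for Acta2 and nuclei, include unstimulated and vehicle wells, and report activation as the percentage of cells with Acta2-positive stress fibres.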